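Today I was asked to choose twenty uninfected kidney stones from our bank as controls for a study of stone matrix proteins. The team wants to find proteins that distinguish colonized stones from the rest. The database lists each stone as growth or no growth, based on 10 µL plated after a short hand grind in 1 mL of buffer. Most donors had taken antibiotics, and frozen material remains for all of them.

I cannot trust those negative labels yet. With a detection limit of 100 CFU/mL, lightly colonized stones can look negative when grinding leaves their organisms trapped, and they would contaminate my control group. I will reculture each candidate after one 15-second bead-beating cycle at about 8,000 rpm, using metal beads and 1 mL of sterile buffer. This appears to free more cells than it kills, although the evidence is limited. I will run blanks, exclude stones with even sparse credible growth, and call the remainder culture-negative rather than sterile.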